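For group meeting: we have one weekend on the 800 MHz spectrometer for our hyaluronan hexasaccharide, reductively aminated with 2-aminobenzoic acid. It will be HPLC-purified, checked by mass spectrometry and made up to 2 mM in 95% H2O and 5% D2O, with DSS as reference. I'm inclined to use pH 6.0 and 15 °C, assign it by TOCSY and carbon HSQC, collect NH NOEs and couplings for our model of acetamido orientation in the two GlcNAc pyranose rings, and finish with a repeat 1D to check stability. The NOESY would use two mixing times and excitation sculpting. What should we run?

Reductive amination opens the reducing-end sugar, so do we still have the rings we want to model? A hexasaccharide has three GlcNAc residues, and with the usual GlcNAc reducing end, labelling leaves two as pyranoses. That matches our model, and TOCSY should distinguish the opened residue's amide from theirs.

Could we lose the NH signals to water? At much higher pH or temperature that would be a real risk, but acetamido exchange is slow at pH 6.0 and 15 °C, and excitation sculpting avoids the prolonged irradiation of presaturation. The 5% D2O is enough for lock and costs little amide intensity. We might also worry that a molecule of about 1.3 kDa sits near the NOE null. At 800 MHz, though, that falls around a correlation time of 0.2 ns, and in cool water our rings probably tumble several times more slowly, giving usable negative NOEs. Two mixing times should expose serious spin diffusion.

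Overlap between the two ring amides is harder to predict because their environments are similar. Still, one lies near the free end and the other nearer the aromatic tag, and we have high field on our side. Our first 1D will show how well they separate, so we have no reason to change conditions beforehand.

Then there is the clock. With a tenth of the concentration, natural-abundance carbon HSQC could swallow the weekend, but at 2 mM it should take hours. That leaves room for both NOESYs, and neither the reduced linkage nor the glycosidic bonds should degrade meanwhile.

Let's run it as proposed. We take a well-digitized 1D for the NH couplings on Friday, follow with TOCSY and HSQC overnight, give Saturday and Sunday to NOESYs at about 150 and 300 ms, and finish with the repeat 1D.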